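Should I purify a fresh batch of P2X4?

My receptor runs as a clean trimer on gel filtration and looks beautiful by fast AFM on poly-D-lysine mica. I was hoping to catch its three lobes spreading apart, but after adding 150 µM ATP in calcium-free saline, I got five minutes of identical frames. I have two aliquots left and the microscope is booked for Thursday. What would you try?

Try an aliquot without the polylysine. That coating can make healthy P2X4 look inactive, possibly by pinning its subunits, though the mechanism is unproven.

Leave 1 M KCl with 10 mM Tris-HCl, pH 8.0, on freshly cleaved mica for half an hour. Rinse into your saline, let the protein adsorb, and add 200 µM caged ATP. Take a baseline, flash the UV while scanning, and look for lobes within seconds.

Your particles will slide around, so follow them and average roughly ten aligned receptors at each delay after the flash to regain detail.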